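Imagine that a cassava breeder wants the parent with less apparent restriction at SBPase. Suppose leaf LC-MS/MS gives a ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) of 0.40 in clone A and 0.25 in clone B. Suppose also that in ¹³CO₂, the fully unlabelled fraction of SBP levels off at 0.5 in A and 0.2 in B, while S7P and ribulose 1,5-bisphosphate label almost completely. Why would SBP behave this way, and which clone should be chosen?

**1. What does the unlabelled SBP mean, and is its origin understood?**

In cassava leaves, much of the measured SBP can remain unlabelled while the rest of the cycle labels heavily. A rapidly cycling intermediate would acquire label from its precursors, so this signal cannot all be one. Its origin is unknown. An SBP pool uninvolved in CO₂ fixation is one possibility, and a different compound matching in retention, mass and fragmentation is another. Whatever the cause, the total exaggerates the apparent restriction at SBPase, and neither calibration nor normalisation removes the excess.

**2. What work should stand behind the breeder's comparison?**

Start by analysing the profiles both with and without SBP, keeping the conclusions that hold in each. This choice depends on SBP, so each clone needs its own labelling data.

Hold about three leaves per clone at growth light and temperature in humidified 79% N₂, 21% O₂ and 420 ppm CO₂. After 1 minute, replace the CO₂ with ¹³CO₂. Freeze-clamp in the light at 30 and 60 minutes, and compare the isotopologues of SBP, S7P and ribulose 1,5-bisphosphate with those of unlabelled controls. Poor labelling of all three calls for checking gas delivery and photosynthesis, then repeating. If SBP labels like the others, its total is usable. If it alone lags, as here, omit it or estimate its active amount.

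**3. Do the supposed numbers favour either parent?**

The first estimate to try is an active fraction f ≈ 1 − m₀, with m₀ the fully unlabelled fraction at plateau. The adjusted ratio is (SBP × f_SBP)/(S7P × f_S7P). With f_S7P near 1, clone A gives 0.40 × 0.5 = 0.20, and clone B gives 0.25 × 0.8 = 0.20. B's apparent advantage disappears.

The adjustment is not established, and it assumes complete turnover of one pool with no labelling of the remainder. The breeder should record both sets of ratios and choose the parent on evidence that does not depend on SBP.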